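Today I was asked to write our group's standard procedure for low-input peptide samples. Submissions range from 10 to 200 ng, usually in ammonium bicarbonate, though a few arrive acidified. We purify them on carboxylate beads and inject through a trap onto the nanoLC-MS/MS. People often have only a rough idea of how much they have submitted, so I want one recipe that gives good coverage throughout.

Uncertain input argues against SDS as a protective additive. A tube with 250 ng can take 5%, but one that really holds 10 ng would forfeit around 75% of its identifications at just 1%. Using nothing means accepting losses, probably to surfaces.

I'll therefore specify 0.01–0.1% polyethylene glycol ahead of SP2. With our trap, that can recover more identifications than clean-up costs.

The draft will call for 14.25 µL of sample plus 0.75 µL of 2% aqueous PEG (sizes 200, 400, 600, 3000, 4000 and 8000, equally represented). Binding takes 6 µL of 50 µg/µL beads and 399 µL of acetonitrile. Two acetonitrile washes precede two 54 µL elutions in 2% acetonitrile. Users then centrifuge, concentrate and acidify, including PEG 20,000 at 0.001%.

The best dose is unsettled. Before issuing anything, I'll test zero and both ends of the range in triplicate against clean, unprocessed digest, choosing the least PEG that works fully. Acidified submissions need their own pilot, because the supporting evidence covers only bicarbonate.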